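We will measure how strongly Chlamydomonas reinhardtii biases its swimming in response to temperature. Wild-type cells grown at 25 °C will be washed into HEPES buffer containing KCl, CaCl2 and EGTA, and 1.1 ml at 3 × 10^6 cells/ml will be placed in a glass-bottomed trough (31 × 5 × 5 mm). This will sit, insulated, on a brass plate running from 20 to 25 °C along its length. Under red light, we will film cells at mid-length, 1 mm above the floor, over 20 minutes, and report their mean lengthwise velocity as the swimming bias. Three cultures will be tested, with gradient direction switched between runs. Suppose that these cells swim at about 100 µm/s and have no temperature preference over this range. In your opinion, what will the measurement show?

Let's separate swimming from movement of the water. With no preference, swimming averages to zero lengthwise. But a horizontal temperature gradient drives convection with no threshold: water sinks at the cold end, runs along the floor towards the warm end and returns along the top. Insulation doesn't prevent this.

We can estimate the peak speed as 0.008 × gravity × expansion coefficient × gradient × depth cubed, divided by kinematic viscosity. With 2.3 × 10⁻⁴ per kelvin, 160 K/m and 5 mm, we get roughly 400 µm/s. Side walls and thermal mixing reduce that, but it still rivals or exceeds swimming. Our imaging plane, 1 mm up, lies almost at the peak of the warmward stream. Switching the gradient reverses the flow too, just as it would real thermotaxis.

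We should also check the fill, because these dimensions hold only 0.78 ml. If the trough really takes 1.1 ml at about 7 mm depth, the flow will be stronger.

So we should see a reproducible, false bias towards the warm end, roughly 100–300 µm/s, established within minutes. To measure swimming, we should use a closed chamber about 0.5 mm deep, cutting flow roughly a thousandfold, and subtract the velocity of neutrally buoyant beads in the same plane.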